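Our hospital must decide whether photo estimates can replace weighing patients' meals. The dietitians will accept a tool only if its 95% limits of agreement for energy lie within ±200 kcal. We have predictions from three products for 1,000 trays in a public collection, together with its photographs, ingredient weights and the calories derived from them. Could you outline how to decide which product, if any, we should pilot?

Your decision rests on an SD, so establish that the collection's calories are believable before judging any product. A single reference that is 9,000 kcal too high among 1,000 trays would turn an SD of 80 kcal into nearly 300. Limits of about ±160 would become about ±580, and you could reject all three tools over a clerical error.

Start with the product outputs hidden. Review quartiles, SDs and extremes for mass and nutrients throughout the collection. Next, look for ingredients far outside their customary portions or inconsistent with tray totals, including on trays of normal weight.

Have a dietitian compare suspect entries with the photographs. Revise weights only where independent evidence supports it, and regenerate the totals. Leave authentic large meals in, set aside records beyond repair, and document each case.

For each product, calculate mean(d) ± 1.96 × SD(d), where d is predicted minus reference energy, using both the released and revised labels. Show the dietitians both, with the numbers revised or set aside, and apply their threshold to the revised limits. Inspect any remaining extreme points, but never delete a tray merely because the products missed it.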